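Anyone imaging platelets would expect a big drop in pulling force to show in the cells' shape. I've just read that it needn't. Partly blocking the motor myosin weakens the pull sharply while outlines and internal fibres look much the same, probably because assembling them demands little motor activity.

My other reading was on US28, a receptor that signals without a ligand. Cells can signal strongly even when it's too scarce to see on a blot, probably because a trace nearly saturates the downstream machinery. Both readouts seem to be satisfied by a small remnant.

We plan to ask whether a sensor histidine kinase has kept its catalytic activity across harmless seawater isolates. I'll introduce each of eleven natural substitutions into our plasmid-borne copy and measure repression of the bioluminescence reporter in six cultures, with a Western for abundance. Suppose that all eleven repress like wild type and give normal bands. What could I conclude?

I would have less than it seems. My dark cultures would be like those well-shaped platelets or still-signalling cells, because a remnant of kinase activity can drive full repression. I could announce conserved catalysis when some variants are severely slowed. Unlike the US28 case, the loss would be in activity per molecule, so the blot wouldn't even hint at it.

All I could write is "sufficient for reporter control; kinase contribution undetermined", and sixty cultures would not change that. To say more, I must assay autophosphorylation. I'll purify the variants and wild type, give equal amounts [γ-32P]ATP, and measure label per protein over the linear part of the reaction, at least three times. Variants clearly below a preset cutoff, say half the wild-type slope, will count as impaired, and those whose intervals cross it will stay unresolved.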